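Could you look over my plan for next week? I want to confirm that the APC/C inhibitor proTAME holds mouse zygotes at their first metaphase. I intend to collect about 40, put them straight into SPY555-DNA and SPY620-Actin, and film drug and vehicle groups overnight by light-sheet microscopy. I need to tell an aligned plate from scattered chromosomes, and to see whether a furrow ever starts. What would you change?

I would try taking off the zona pellucida before the dyes go in. Mouse zygotes stripped with acid Tyrode's are said to stain far more brightly with this pair, and a dim plate could hide stray chromosomes.

1. Run a drug-free pilot with about 10 intact zygotes and 10 siblings given a brief dip in acid Tyrode's and a prompt KSOM rinse.
2. Incubate both for 1.5 hours in 500 µl of KSOM containing SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000, at 37°C and 5% CO2.
3. Transfer to KSOM with both dyes at 1:1,500 and film under mineral oil, using one exposure per channel chosen on the brighter group.
4. Compare stage-matched intensities after background subtraction, along with mitotic timing and cleavage.

Include unstained controls with and without the zona. Nobody has established that stripping is harmless to zygotes, and a handling delay could pass for drug arrest.

If stripping clearly improves the plate and division stays normal, strip both the proTAME and vehicle groups and choose your overnight exposures on stripped zygotes. Otherwise, run both groups intact.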